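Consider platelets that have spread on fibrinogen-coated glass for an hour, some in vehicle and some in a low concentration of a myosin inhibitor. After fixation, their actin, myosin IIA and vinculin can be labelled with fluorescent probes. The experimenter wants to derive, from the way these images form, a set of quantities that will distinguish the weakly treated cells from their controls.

A fluorescence image records both where a structure lies and how much label it contains. Building a normal-looking platelet apparently takes little myosin activity, so force can halve while shape and adhesion length barely move. Packing does loosen, so the informative quantity is label per unit size.

For an actin bundle, the background-subtracted integral I of a perpendicular profile scales with the phalloidin in that cross-section. Dividing by the full width at half maximum w gives a packing index, I/w. Confocal blur dominates the width of thin bundles, so use STED. Expect I/w to fall.

Likewise, less myosin IIA gathered in a cluster gives less signal. Segment STED images at a fixed threshold and expect lower median cluster intensity.

For vinculin, STORM yields coordinates. Group those inside adhesions with DBSCAN. A cluster with N localisations and area A has density N/A. Loosening raises A and lowers N/A.

Since I and N also depend on labelling and acquisition, compare identically processed conditions within donors. Supporting evidence is limited and packing is indirect, so check force on microposts.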